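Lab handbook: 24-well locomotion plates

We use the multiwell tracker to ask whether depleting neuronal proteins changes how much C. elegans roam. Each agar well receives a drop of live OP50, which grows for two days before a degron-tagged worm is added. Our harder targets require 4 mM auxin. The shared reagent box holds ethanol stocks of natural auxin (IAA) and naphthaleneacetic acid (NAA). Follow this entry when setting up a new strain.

1. Make a 250 mM stock of potassium NAA (K-NAA) in water and use 16 mL per liter. At this dose, either ethanol stock can leave thinner lawns, which can alter roaming.
2. Inspect equally seeded plain, ethanol-only and auxin wells, because the evidence for this lawn effect is slim.
3. Track a pilot on both K-NAA and IAA, with untagged worms and matched solvent wells. Phenotypes can differ, and neither auxin always wins, so weak responses especially need both.
4. Record the chemical form and solvent, since sharing an active ion does not make preparations interchangeable.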